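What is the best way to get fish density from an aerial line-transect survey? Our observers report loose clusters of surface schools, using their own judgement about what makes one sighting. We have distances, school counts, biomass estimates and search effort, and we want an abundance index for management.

Start by plotting total schools and total biomass in distance bands of equal width. Observers may split clusters near the line and lump those farther off, so sightings can decline although no fish are lost. A detection function, even one allowing for size, then overcorrects.

If both totals remain flat to distance w, use a strip transect: density is biomass within w divided by 2wL, where L is distance searched. Check this with narrower strips and a transect bootstrap. If the totals also decrease, shrink the strip or model detection, preferably of individual schools.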